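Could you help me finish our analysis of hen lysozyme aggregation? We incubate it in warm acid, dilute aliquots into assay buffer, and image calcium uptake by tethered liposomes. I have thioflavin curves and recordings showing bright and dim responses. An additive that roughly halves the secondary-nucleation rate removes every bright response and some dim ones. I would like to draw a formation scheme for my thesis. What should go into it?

Halving a rate should not eliminate its product. Your additive may be inactivating the bright species, which could be primary, while the modest loss of dim responses could reflect reduced secondary nucleation. I would proceed as follows.

1. Sample from early lag to plateau at several protein concentrations, comparing treated and untreated reactions at their respective half-times.
2. Fit each influx histogram as a weighted sum of normalised bright and dim references, taken where each dominates. Plot both weights against fibril mass. A substantial rise ahead of fibrils suggests primary formation.
3. Add about 2% seeds and verify that the lag largely disappears. Secondary products should now predominate.
4. Try a chemically unrelated secondary-nucleation inhibitor, which should spare a primary population.
5. Mix your additive into existing aggregates containing both species. Selective loss of bright responses would show neutralisation, though it would not prove binding or disassembly.

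Draw the arrows once these tests agree. The precedent comes from recombinant Aβ42, so lysozyme may differ. For now, write that bright activity was abolished and its source is unresolved.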